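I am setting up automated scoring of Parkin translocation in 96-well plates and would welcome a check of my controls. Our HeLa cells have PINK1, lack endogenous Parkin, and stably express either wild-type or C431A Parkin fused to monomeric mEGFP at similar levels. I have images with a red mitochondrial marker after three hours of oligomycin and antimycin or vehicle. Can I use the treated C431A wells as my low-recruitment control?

Yes, those wells are suitable. C431A becomes a misleading control when its tag self-associates, as GST and Ash do. Such fusions accumulate on phospho-ubiquitin without catalysis, through the same multivalency that is used to trap transient E2 partners. Your mEGFP is monomeric, so accumulation still depends on Parkin depositing ubiquitin for PINK1 to phosphorylate. With no endogenous Parkin to supply that activity, the mutant should be recruited poorly.

Go ahead with the standard analysis.

1. Outline each cell, and make a mitochondrial mask from the red channel.
2. Subtract background, then divide mean green intensity inside the mask by mean green intensity in the remaining cytoplasm.
3. Set a positive threshold just above the range in vehicle-treated cells, and apply it equally to both lines.
4. Calculate the percentage of positive cells, using over 100 per condition in each of three experiments.
5. Check that treated wild type separates clearly from treated C431A on every plate.

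Keep the vehicle wells as your baseline, since the mutant may show slight residual recruitment. Your constructs need no changes.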